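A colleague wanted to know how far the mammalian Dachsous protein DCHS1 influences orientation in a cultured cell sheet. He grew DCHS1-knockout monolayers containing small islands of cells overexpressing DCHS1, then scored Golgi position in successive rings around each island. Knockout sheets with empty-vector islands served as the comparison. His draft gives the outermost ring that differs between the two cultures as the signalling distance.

That distance may be too long. In fly larvae, remote cells can shift even without Dachsous's binding partner, and he should check whether his cultures behave likewise. He should repeat the experiment with the identical construct in sheets lacking the partner, FAT4, throughout. These need their own empty-vector comparison, since different knockouts may orient differently. Ring by ring, he should deduct the construct's effect in FAT4 knockouts from its effect in DCHS1 knockouts. Only an unbroken run of rings with a clear excess, judged across independent cultures, supports a signalling distance.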